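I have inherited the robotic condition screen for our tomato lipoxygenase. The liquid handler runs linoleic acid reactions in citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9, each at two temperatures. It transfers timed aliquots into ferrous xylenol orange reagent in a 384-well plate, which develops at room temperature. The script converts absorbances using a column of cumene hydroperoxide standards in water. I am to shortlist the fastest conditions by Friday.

The standards are in water, while the samples arrive in six different buffer solutions. I would like to believe that 440 mM perchloric acid erases those differences, but FOX response can vary about twofold with sample buffer and pH even when every final mixture is strongly acidic. Smaller wells and automated pipetting leave that chemistry unchanged. The script could shortlist a condition simply because it develops more color.

I therefore need six standard series, each with a blank, drawn from the same buffer reservoirs and at the same strength as the reactions. Both reaction temperatures can share a series, provided all wells develop at room temperature. I will keep one volume of sample to five of reagent and read at 570 nm after 15 minutes.

The script must fit each linear region separately, subtract the appropriate no-enzyme control from each sample and divide by that condition's slope. Only then should it calculate rates.

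Straight time courses will not reassure me, because a wrong slope rescales every point equally. Instead, I will check that a known hydroperoxide concentration reads correctly in all six solutions.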